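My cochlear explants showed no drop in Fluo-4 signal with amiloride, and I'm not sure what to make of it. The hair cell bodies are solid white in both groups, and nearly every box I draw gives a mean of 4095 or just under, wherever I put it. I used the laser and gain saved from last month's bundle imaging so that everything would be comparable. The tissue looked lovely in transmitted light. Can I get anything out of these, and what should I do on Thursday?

Your detector was saturated. A value of 4095 is the 12-bit ceiling, so even a large drop could be hidden, and these images can't tell you whether amiloride worked. Bundles are much dimmer than cell bodies, which probably explains it. Clipped values can't be recovered, though any unsaturated bundles may be usable.

On Thursday, use a spare loaded control explant to reset things. With the range indicator on, lower laser power first, then gain, until the brightest bodies read about 2000 to 2500 and background sits just above zero. Keep those settings for both groups. If the bodies still saturate, check the pinhole is near 1 Airy unit and halve the dye.

If possible, image the same cells before and after amiloride, alongside a vehicle control, and check the first histogram before continuing. With AM loading, look for bright puncta beneath the cuticular plate. These are probably trapped dye and can mask a drop, so measure the basal half of each cell, below any puncta.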